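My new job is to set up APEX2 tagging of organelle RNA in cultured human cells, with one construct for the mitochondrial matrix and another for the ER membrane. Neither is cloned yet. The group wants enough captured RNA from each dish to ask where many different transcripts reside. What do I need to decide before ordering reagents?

The probe and its dose come first. My instinct is to borrow 0.5 mM biotin-phenol from protein work, but that concentration limits RNA recovery at both of my compartments in human cells. Could I just use 5 mM? I would get more RNA, along with substantially more from elsewhere in the cell, which is bad for a question about location. With biotin-aniline, 5 mM gives me the larger harvest without a substantial off-target rise. So I need enough of that probe for ten times the customary dose.

Next is timing. A full minute of peroxide buys little over 10 seconds, and specificity holds with the shorter exposure.

Since I am cloning anyway, I should use the L242F variant, for roughly 1.5–2 times the recovery of ordinary APEX2.

I'll order biotin-aniline and build both constructs with L242F. My protocol will specify 5 mM probe for 30 minutes at 37°C, 1 mM peroxide for 10 seconds, three quenches in 10 mM ascorbate, 10 mM azide and 5 mM Trolox, and immediate extraction for bead capture.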